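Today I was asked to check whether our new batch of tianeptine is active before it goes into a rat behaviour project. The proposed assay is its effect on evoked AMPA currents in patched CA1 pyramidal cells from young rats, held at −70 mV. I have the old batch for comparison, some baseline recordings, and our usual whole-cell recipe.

I should add 100 µM spermine to the pipette solution. Otherwise, escaping polyamines may enlarge currents beforehand, even at this voltage, making a good batch look dead. Tianeptine and δ agonists appear to boost AMPA currents by undoing polyamine block, without needing disinhibition.

Support is mixed and largely from mice, so I will first try the old batch with and without spermine, watching amplitudes from break-in. A µ agonist would be a doubtful positive control, since some only disinhibit. I would have to test it with and without GABA-A blockade.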